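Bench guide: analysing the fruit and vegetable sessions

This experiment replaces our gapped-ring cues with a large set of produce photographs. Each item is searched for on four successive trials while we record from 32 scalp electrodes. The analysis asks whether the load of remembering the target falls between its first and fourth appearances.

Rings elicit a late positivity, whereas photographs can elicit a negative slow wave at the same latency. Repetition reduces both, moving voltage in opposite directions, so ring-based scoring would falsely report mounting load.

1. Check polarity and location before labelling anything. Use repetition-averaged, mastoid-referenced midline traces and a 475–700 ms map.
2. For a sustained frontocentral negativity, average signed Cz voltage across that interval, since parietal channels may miss it. Higher values mean a weaker wave.
3. Give the N2 (200–250 ms) and N400 (350–450 ms) separate scores to avoid blending effects.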